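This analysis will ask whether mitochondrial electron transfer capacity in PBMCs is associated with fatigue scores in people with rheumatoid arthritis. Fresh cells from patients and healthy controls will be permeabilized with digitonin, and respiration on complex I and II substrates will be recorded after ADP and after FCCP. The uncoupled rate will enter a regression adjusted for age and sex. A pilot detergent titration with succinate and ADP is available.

We will fix the digitonin dose using complete runs on healthy controls, choosing the dose where uncoupled capacity (E) approximately matches ADP-stimulated capacity (P) and both remain high. Candidates will lie below the pilot's peak, because that titration is biphasic in PBMCs and its maximum is excessive. Overdosing depresses E and then both rates, so our regression could reflect detergent sensitivity. Underdosing understates P. As evidence for this criterion is limited, we will confirm it in additional controls. Patients with unusual ratios will be retested at adjacent doses, without requiring equality.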